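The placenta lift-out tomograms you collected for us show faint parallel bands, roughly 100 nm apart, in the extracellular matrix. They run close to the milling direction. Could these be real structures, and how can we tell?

They could be, but bands along the milling direction are most likely curtaining. Fibrillar collagen repeats at about 67 nm, although collagen VI, which placenta contains, has a repeat near 100 nm.

1. Check the lamella overviews first. Curtains usually run from the leading edge and continue across cells and matrix alike.
2. Step through the tomogram in z. Curtaining lies at the milled surfaces, whereas real banding should follow fibrils inside, allowing for some missing wedge smearing.
3. Compare differently oriented fibrils. Real bands turn with the fibril and keep their spacing, while curtains follow the beam and are usually less regular.

If it remains ambiguous, the deciding test is a lamella milled from another direction. Use reconstructions without denoising for these checks, since it can exaggerate faint stripes.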